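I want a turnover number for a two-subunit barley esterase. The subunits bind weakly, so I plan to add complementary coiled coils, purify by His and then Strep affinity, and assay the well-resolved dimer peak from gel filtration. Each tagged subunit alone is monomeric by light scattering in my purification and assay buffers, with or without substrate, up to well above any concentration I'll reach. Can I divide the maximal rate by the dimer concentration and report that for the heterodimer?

Yes. The trouble with doubly purified dimers arises when one subunit also pairs with itself. EGF-bound EGFR does, and its homodimers can persist in kinase-deleted EGFR/HER2 preparations despite coiled coils, selection for both tags and gel filtration. Bulk activity from such a pool cannot simply be credited to the heterodimer.

Your light scattering settles that question. Both tagged subunits remain monomeric in the relevant buffers, at the relevant concentrations and with substrate present. Neither supplies a homodimer to share the peak, so a dimer recovered through both affinity steps can be read as the heterodimer. You have no need for extra depletion experiments, interface mutants or a mixture correction.

Pool the center of the peak and determine its concentration using the combined extinction coefficient of one copy of each tagged subunit. Measure initial rates across a substrate series, subtract the hydrolysis seen without enzyme, and fit for Vmax. Divide Vmax by the molar dimer concentration and report the result as the turnover number of the tethered heterodimer.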